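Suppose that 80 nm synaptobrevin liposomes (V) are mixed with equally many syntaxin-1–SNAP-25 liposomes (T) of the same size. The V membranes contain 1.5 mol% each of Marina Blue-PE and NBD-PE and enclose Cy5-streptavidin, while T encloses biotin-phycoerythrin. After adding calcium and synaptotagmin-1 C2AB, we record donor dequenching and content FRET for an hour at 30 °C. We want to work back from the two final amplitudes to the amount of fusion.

Begin with what the dyes sense. FRET efficiency is E = 1 − F/F₀, with F and F₀ the dilution-corrected donor intensities before and after detergent. Diluting dye from density x to y gives the baseline-subtracted, normalized signal

g(y) = [E(x) − E(y)]/E(x).

One complete round of pairwise fusion gives g(x/2), only about 15–20% here.

Now let a fraction f of V each fuse with n T liposomes. Labeling V gives f·g(x/(n + 1)), whereas labeling T gives nf·g(nx/(n + 1)). These coincide for n = 1 but need not otherwise. One amplitude cannot determine both f and n.

Contents behave likewise. For n = 2, products contain one Cy5-streptavidin per two phycoerythrins, or the reverse after swapping, and the former gives more signal. Dye extraction by T SNAREs could additionally inflate dequenching from V. Both mechanisms are unproven, but neither would show up in replicates or leakage controls. The test that follows is to exchange the probes.

1. Prepare V1 and T2 with the lipid dyes and Cy5-streptavidin, and T1 and V2 with biotin-phycoerythrin. Use 1:600 protein:lipid, 4 µM content probes at loading and 0.25 mM lipid per population.
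2. Establish that corresponding batches share size, lipid concentration, protein incorporation and spectra with and without detergent, so that only placement differs.
3. Compare V1 + T1 with V2 + T2 in every condition over independent preparations. Supply 5 µM unlabeled streptavidin externally, except for detergent calibration of contents.
4. If available, use Munc18-1, Munc13-1, NSF and αSNAP together as a nearly symmetric reference.
5. Measure E at several densities in both membranes to obtain g. Cross-titrate the content probes, expecting saturation near 1:1 for added Cy5-streptavidin but continued gains at fourfold phycoerythrin.

Report both orientations. Agreement, with calibrated content mixing, supports reading the amplitudes as fusion. Disagreement beyond preparation variability means that neither value nor their average gives its extent, and no general factor corrects it.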